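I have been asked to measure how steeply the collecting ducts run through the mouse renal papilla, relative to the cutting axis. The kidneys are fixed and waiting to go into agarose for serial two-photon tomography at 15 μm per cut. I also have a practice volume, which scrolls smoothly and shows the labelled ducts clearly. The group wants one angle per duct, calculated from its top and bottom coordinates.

Those coordinates contain both the duct's course and any sideways drift of the images. A steady 2 μm per cut would look smooth yet lean a vertical duct by nearly 8°. Aligning on the ducts would remove their real slope too, so the practice volume cannot settle this.

I need spheres in the block, because every slice through a sphere has the same lateral centre. I'll mix fluorescent agarose beads, about 90 μm across, into the embedding medium, aiming for a few hundred per plane. After stitching, I'll fit their centres, discard poor fits and pair nearest neighbours across consecutive sections.

Each bead shared by planes i and j gives r = (x_i − x_j) − (d_i − d_j). I'll find all offsets d together by minimising Σr²/(σ_i² + σ_j²), where σ is centre uncertainty, holding the first offset at zero. I'll repeat for y and subtract the offsets before calculating angles.

Drift can total a few hundred microns, though that figure comes from one instrument. I'll plot ours against depth and confirm that beads withheld from the fit stand upright afterwards.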